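What do an algal pellet and a beetle's gut have in common? Chemists who extract marine algae to measure internal selenite also recover selenite stuck to the outside, which saline rinses leave behind. The cells seem to hold more than they do.

Physiologists who grind up a beetle's midgut to measure enzymes acting on its food also recover enzymes from the gut lining. The contents seem more active than they are. In each case, extraction erases the boundary on which the claim depends.

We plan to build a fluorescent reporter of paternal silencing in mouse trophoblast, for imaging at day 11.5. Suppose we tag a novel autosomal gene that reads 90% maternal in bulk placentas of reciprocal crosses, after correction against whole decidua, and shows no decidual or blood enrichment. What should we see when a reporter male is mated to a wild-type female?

The choice of gene rests on another extract with its boundaries erased.

- The intended compartment is trophoblast, matching the algal interior and gut contents.
- The attached material is maternal tissue at the invasion front, matching the coating and lining.
- The inflated quantity is the maternal allele's share.

We would hope for dark trophoblast, but it may glow because the gene is biallelic. It may also be dark because it barely expresses either allele, which we would mistake for silencing.

The bulk result cannot choose among these outcomes. Decidual correction can work for most genes yet fail for those of the thin contact layer, probably because it is diluted in the reference while staying attached to the placenta. Before making the mouse, find the expressing cells by in situ hybridization, and require maternal bias in genotyped fetal cells from both crosses.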